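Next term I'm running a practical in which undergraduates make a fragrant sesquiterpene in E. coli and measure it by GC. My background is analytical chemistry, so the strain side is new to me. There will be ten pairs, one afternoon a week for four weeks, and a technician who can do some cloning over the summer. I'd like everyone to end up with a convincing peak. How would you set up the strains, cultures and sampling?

I'd make trans-nerolidol, which smells floral and woody and has a cheap standard. Give everyone the same pretested strain.

Have the technician transform E. coli DH1 with pBbA5c-MevT-MBIS from Addgene, which supplies the precursor, and pTrc99A carrying a codon-optimised kiwifruit nerolidol synthase, AcNES1. Make an empty-vector control, freeze single-use glycerol stocks and rehearse the whole schedule. Aim for at least 20 mg/L, which is ample for GC-FID. If fresh transformants fall short, making more synthase may help, so try it in a T7 vector such as pET-21a, with a DE3 host to supply the T7 polymerase.

1. In week one, students prepare calibration standards at 5 to 200 mg/L, with caryophyllene as internal standard.
2. In week two, they receive producer and control cultures at OD600 about 0.6, each 25 mL in a 250 mL flask. Use Terrific Broth with 1% glycerol, chloramphenicol (25 mg/L) and carbenicillin (100 mg/L). They add 0.1 mM IPTG and 2.5 mL dodecane to trap the product. After 48 to 72 hours at 30°C and 200 rpm, the technician collects and freezes the overlays.
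3. In week three, they thaw and centrifuge these, dilute twentyfold in ethyl acetate with internal standard, and queue them on a 5% phenyl column.
4. In week four, they quantify and confirm identity by spiking or GC-MS.

Keep rehearsal extracts as spares, and expect a possible trace of nerolidol in controls from precursor hydrolysis. For smelling, use diluted standard on paper strips, since the cultures will smell mostly of E. coli.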